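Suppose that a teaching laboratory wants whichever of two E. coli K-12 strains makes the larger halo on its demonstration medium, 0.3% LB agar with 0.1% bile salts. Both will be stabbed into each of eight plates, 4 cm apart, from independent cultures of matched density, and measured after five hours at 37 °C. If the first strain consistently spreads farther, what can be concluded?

The assay includes an additive that can act on the measuring system as well as on the organism. Such an additive misleads when its effect on the measurement is mistaken for an effect on the subject. Bile salts can soften 0.3% agar even at this dose, so a halo wider than one on bile-free agar might reflect an easier gel to cross.

That mistake requires a comparison between different gels, or a claim about what bile does to the cells. Neither is involved here. The strains share every plate, and the question concerns their performance on precisely that medium. Softening may well occur, but it is part of the conditions under which the winner will be used.

The first strain would therefore be the better spreader on this medium. Calculate the difference in diameter within each plate, report the mean and confidence interval, and choose that strain.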